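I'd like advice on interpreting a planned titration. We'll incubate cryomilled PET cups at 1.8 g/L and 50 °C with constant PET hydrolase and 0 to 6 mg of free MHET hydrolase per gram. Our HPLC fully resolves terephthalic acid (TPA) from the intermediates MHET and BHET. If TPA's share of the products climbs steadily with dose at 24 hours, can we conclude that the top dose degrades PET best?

Overlapping peaks would be the usual objection, but your separation rules that out. The difficulty is that you would be scoring a whole process by its cleanup step. A downstream catalyst can improve composition straight away while hampering the upstream one, and repay that loss only when the intermediate would have become inhibitory. TPA's share tells you that MHET is being split, so it could lead you to crown the tube with the most plastic left.

You could claim purer product and nothing more. Under conditions like yours, even modest free helper can reduce 24-hour conversion, with a mid-range optimum appearing only at about 48 hours. Other groups' results are inconsistent, so look for it in your own samples. Multiply the summed moles of all three products by 192.2 g/mol and divide by the starting PET mass. Do this at 12, 24, 36 and 48 hours, and rank the doses against the zero-helper tube at the time you intend to harvest.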